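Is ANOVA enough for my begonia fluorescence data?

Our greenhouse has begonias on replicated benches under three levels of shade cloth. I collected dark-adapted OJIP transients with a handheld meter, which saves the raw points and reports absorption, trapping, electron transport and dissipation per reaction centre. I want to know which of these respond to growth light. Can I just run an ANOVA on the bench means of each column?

Run it twice, once on the standard fluxes and once after allowing for photosystem II connectivity. Your meter's formulas assume isolated units. Connected units pass excitation along, giving a flatter start to the curve and fluxes that are too small. Shade can alter connectivity enough to invent a treatment effect or turn the ranking around, and ANOVA cannot detect that bias.

Export the points at 50, 100 and 300 µs, plus FJ at 2 ms and the peak Fm. Make sure the fluxes start from F50. For every transient, find VJ = (FJ − F50)/(Fm − F50) and the observed early rise, W = (F100 − F50)/(FJ − F50). Isolated units would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). The curvature is then C = (WE − W)/[VJ × W × (1 − WE)].

Multiply that transient's four fluxes by its 1 + C, and only then take bench means. Look closely at negative or very large C values, because early noise matters.

Show both analyses, and identify any shade effect that disappears or reverses as resting on the connectivity model. This model is still debated and has been tried on few species, so use chlorophyll content and CO₂ gain per absorbed photon as a cross-check.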